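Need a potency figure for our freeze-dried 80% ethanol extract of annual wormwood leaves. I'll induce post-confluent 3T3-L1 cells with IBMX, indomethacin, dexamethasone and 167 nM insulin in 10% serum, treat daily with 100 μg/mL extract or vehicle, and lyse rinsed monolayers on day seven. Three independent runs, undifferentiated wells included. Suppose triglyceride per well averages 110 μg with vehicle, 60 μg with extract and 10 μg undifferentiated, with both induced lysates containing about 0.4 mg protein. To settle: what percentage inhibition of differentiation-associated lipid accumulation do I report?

My first concern is that a week of wormwood extract could kill or detach cells, lowering triglyceride without affecting differentiation. To explain this drop, though, it would have to remove nearly half the cells, and both rinsed, induced monolayers contain about 0.4 mg protein. That doesn't exclude subtle stress, but it makes cell loss on that scale unlikely.

Next I wonder whether the measurement suits this material. The usual enzymatic triglyceride assay was developed for serum and relies on the sample neither adding much colour nor consuming the peroxide that generates the signal. A leaf extract contains pigments and phenolics that could do both. But I'm measuring rinsed cells, so most of the extract leaves with the medium. The missing 50 μg of triglyceride represents roughly 60 nmol of peroxide, and quenching that would take around ten micrograms of retained, still reactive phenolics. That seems well beyond likely carryover.

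So I subtract the undifferentiated baseline, giving 100 μg of differentiation-associated triglyceride with vehicle and 50 μg with extract. I would report 50% inhibition of differentiation-associated lipid accumulation at 100 μg/mL on day seven, with no reduction in total protein. An IC50 would need a concentration series.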